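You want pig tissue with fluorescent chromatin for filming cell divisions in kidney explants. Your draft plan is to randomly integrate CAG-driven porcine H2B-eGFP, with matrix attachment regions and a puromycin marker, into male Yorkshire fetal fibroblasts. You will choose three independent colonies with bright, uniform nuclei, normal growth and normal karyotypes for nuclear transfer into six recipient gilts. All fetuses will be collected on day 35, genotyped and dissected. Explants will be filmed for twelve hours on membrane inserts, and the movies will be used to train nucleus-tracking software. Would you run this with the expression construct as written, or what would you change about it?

Your construct will be expressed from early development onward, so the first thing to weigh is whether a tagged histone could compromise the cloned embryos. A large excess of histone can disturb chromosome segregation, and you are choosing bright colonies. However, H2B-eGFP is generally well tolerated in chromatin, and your growth and karyotype screens select against harmful levels. Fibroblast health cannot guarantee successful reprogramming, but you need only day-35 fetuses, so late gestation, postnatal health and fertility do not enter into it. An inducible design would add components and uneven labeling without an evident problem to solve.

Silencing is the next possibility, since a random insertion that is active in fibroblasts could be quieter after nuclear transfer or kidney differentiation. CAG is broadly active, the matrix attachment regions help buffer position effects, and three independent colonies make it unlikely that every insertion will fail. Those colonies also spread the risk of disrupting an important gene. With no breeding planned, segregation of multiple insertions is irrelevant, and removing the puromycin marker would cost passages that primary fibroblasts can ill afford.

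Cloning is inefficient, and some of your six gilts will probably not carry a pregnancy. Still, a few fetuses can supply many movies, and at day 35 the metanephric kidney is growing actively enough to show plenty of divisions in twelve hours.

For the filming itself, H2B stays on chromosomes after the nuclear envelope breaks down, which is what your software needs to connect mothers with daughters. Strong expression lets you use less light, so a weaker promoter could make the movies worse. Moderate brightness differences between fetuses would do no harm in a training set.

I would run this with the construct as written. I am fairly confident that the fetuses you recover will provide kidney tissue with trackable chromatin, and the main uncertainty is the ordinary yield of pig cloning.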